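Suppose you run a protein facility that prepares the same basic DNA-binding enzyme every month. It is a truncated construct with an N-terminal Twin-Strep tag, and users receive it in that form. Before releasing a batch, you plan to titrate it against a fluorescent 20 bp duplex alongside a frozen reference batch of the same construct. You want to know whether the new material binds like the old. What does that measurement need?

Some of you will want to cut the tag off, so let us recall when that instinct is right. We know of a basic enzyme in which this kind of tag, with an enterokinase site, weakens DNA binding by a truncation while leaving the full-length protein unaffected. The missing domain then looks essential for tight binding to short DNA. Take the tags away and the truncation is the weaker binder only on longer duplexes. So when your question is what a domain does, you compare untagged proteins over several lengths, and in cells you try the tag at both ends, one at a time.

Now look at what is in our two tubes. It is the same construct. Whatever the tag does to the reference, it should also do to a good new batch. We are drawing no conclusion about a domain or about the native enzyme, and the tagged protein is exactly what our users will get.

The ordinary procedure is therefore the right one. First, set an acceptance range from repeated measurements of the reference, before you look at the new batch. Second, check purity on a gel, check the absorbance spectrum for carried-over nucleic acid, and measure both concentrations in the same way. Third, make matching dilution series in one buffer, spanning the expected dissociation constant. Fourth, add the same stock of labelled duplex to 1 nM, let the samples equilibrate, and read anisotropy at one temperature. Fifth, fit replicate curves with the same model, allowing for depletion of free protein if Kd approaches the probe concentration. Finally, divide the new batch's Kd by the reference Kd.

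Leave the tag on, keep your one probe, and release the batch if it is clean and that ratio lies within your range.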